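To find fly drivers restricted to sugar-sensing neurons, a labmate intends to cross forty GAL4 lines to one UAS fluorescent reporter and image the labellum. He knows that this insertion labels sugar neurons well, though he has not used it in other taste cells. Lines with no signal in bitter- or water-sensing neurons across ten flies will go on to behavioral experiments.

Screens routinely treat dark neurons as GAL4-negative, yet a reporter can miss cells that its driver captures. One mouse reporter consistently leaves captured mitral cells faint, conceivably through silencing, and this UAS insertion deserves checking for a similar gap. Ten matching flies would not expose one.

Cross it to established bitter and water drivers, such as Gr66a-GAL4 and ppk28-GAL4, and image at the screening settings. If both classes show clearly, proceed. If either is faint, rescreen the shortlisted lines under identical conditions with a reporter that displays it before starting behavioral work.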